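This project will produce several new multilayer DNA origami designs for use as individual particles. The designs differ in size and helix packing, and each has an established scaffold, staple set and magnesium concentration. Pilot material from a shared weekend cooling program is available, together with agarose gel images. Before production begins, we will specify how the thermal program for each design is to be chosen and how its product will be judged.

The primary measurement will be scattered light against time during cooling. We will not assume that the weekend program is the conservative choice, since folding may occupy only a few hours and subsequent warm incubation appears mainly to generate multimers.

Each mixture will be denatured at 67 °C and cooled in 1 °C steps of 30 minutes, with excitation and detection matched near 350 nm. Early spikes will be checked for bubbles. We will define each design's window as the steps with large intensity gains, without using melting curves or lattice type to infer it.

Dwells will cover the time to plateau: 10–30 minutes for rapid steps and about an hour for unfinished ones. Production runs will comprise 15 minutes at 67 °C, the window, and immediate cooling to 4 °C.

Because intensity cannot separate monomers from aggregates, acceptance will depend on gel bands, well retention and images of extracted monomers, alongside the pilot material. Prior support is limited and qualitative. Incomplete folding will prompt revision of the window and dwells, while excess multimers will prompt less warm time below it.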